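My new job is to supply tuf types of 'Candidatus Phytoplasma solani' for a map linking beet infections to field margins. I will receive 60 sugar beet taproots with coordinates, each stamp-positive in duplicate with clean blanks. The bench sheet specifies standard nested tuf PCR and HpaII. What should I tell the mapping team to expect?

False positives from nested PCR come to mind first, but duplicates and clean blanks make them unlikely.

The weaker assumption is that everything found by one method can be named by the next. Any naming step has its own blind spots, and on a map these turn into empty ground or falsely uniform patches. I could end up with only about 35 points, leaving infected margins bare. Any tuf-d would be coloured as tuf-b, too, suggesting links that aren't there.

So I will warn them that the standard PCR alone may miss nearly half of these taproots, for reasons I can't supply, and amend the sheet. Extracts giving little or no band will get fusAF1/tufBR1, then a semi-nested round with fusAF2/tufBR1. That should bring us to 55 points or more, if results from one region carry over. Every product will get separate HpaII (37°C) and TaiI (65°C) digests, read against references amplified with the same primers, so that tuf-d has its own colour.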